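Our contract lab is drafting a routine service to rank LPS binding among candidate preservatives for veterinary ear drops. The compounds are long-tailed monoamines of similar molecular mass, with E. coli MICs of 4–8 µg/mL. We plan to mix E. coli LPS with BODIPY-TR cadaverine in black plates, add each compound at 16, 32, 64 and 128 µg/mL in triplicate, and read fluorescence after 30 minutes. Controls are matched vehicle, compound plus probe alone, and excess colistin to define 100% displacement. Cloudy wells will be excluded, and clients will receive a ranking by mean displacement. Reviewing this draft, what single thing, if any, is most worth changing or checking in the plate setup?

We want the compounds to differ in signal only because they differ in LPS binding, so let's see what else could separate them. Similar molecular masses mean that equal mass concentrations are roughly equal molar ones. Solvent effects are covered by the matched vehicle, and intrinsic fluorescence or direct quenching should show up in the compound-plus-probe wells. Colistin gives us a reasonable common maximum.

Now we convert the doses. If we guess a mass of about 250, we are testing roughly 65 to 500 µM, all of it above the MICs. An MIC is not a binding constant, so that doesn't prove saturation, but these assays usually contain only a few micromolar probe and little LPS. With just an eightfold range, the stronger binders could all sit on their plateaus, leaving us to rank noise.

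Those concentrations also let long-tailed amines change the system we are measuring. They can form micelles or mixed aggregates with LPS, which may take up the probe and alter its fluorescence. The onset depends on tail length, and mixed aggregates cannot form in the control lacking LPS. Micellar solutions are also clear, so inspecting for cloudiness won't catch them.

Then we look at what exclusion does to the mean. A compound that clouds at 64 and 128 µg/mL is scored on its two lowest doses, while a more soluble one is scored on all four. If displacement is still rising, we penalise the first for its solubility, or even for precipitating LPS effectively. If displacement has plateaued, the mean says little about affinity anyway.

The thing to change is therefore the concentration range, because as drafted it risks a ranking driven by saturation and aggregation. We should extend the twofold series down to about 0.125 µg/mL, going lower if no baseline appears, and rank by the molar concentration giving half displacement in clear wells.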